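How can a result be repeatable and still misleading? Fly researchers reveal neurons using genetic labelling lines, and one such line apparently shortens the branches that it lights up, possibly because it is toxic. Brain after brain then understates how far those cells normally reach.

RNA counters face the opposite error. Glowing probes that attach to an engineered message can make it more plentiful, probably by protecting it from decay. Both tools seem able to act on their subjects, and where they do, repeating the observation only repeats the error.

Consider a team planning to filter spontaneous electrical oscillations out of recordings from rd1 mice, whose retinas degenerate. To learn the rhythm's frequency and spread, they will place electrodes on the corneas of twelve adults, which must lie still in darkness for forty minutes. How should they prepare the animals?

Stillness calls for an anaesthetic, which accompanies every recording just as the label accompanies every neuron. The rhythm could therefore be altered in all twelve mice, although the examples cannot say in which direction. As it happens, urethane, a favourite for stable recordings, slows it to 7-8 Hz and squeezes its spectral peak to about 1 Hz wide. Why is unknown. The resulting filter would be too low and too narrow.

The team should inject ketamine (87.5 mg/kg) and xylazine (10 mg/kg) intraperitoneally, which lasts about an hour, and avoid benzodiazepines. This gives a peak about 5 Hz wide at 10-15 Hz, the frequency also seen in isolated retina. They should expect a filter centred near 11-13 Hz and at least 5 Hz wide, and leave it tunable, because the evidence is sparse and includes no awake mice.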